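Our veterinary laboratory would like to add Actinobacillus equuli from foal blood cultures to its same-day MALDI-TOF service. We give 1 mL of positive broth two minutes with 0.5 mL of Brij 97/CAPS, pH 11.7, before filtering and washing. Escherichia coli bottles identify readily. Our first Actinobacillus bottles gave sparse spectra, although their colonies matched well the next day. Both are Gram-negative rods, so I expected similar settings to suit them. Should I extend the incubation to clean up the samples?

Hold the exposure at two minutes until you know whether Actinobacillus withstands it. Sharing a Gram reaction with E. coli does not establish that. This treatment can defeat identification of Neisseria meningitidis and even thick-walled Cutibacterium acnes, reportedly by lysing them before filtration. Reports are mixed and do not settle your organism's behaviour, so measure it.

1. Divide a blood-free suspension into equal portions. Give one buffer and the other saline, at your usual ratio and timing. Run E. coli alongside.

2. Filter and wash them identically, then compare spectra.

3. Calculate relative recovery as cells retained after buffer divided by cells retained after saline. Use microscopy, since plating misses dead but intact cells that remain identifiable.

If only buffer-treated Actinobacillus fails, change the chemistry. Longer exposure risks further loss. Milder lysis or detergent-free differential centrifugation would need validation in seeded bottles containing horse blood.

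If both portions identify, examine your original spots for poor transfer and the spectra for haemoglobin from inadequate washing. Meanwhile, report from colonies.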